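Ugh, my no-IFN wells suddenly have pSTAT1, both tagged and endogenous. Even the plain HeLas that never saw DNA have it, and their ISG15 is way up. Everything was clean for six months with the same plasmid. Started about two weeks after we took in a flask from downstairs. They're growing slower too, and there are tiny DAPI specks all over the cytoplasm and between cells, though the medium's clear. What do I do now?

This is almost certainly mycoplasma, probably from the new flask. It fits the specks, slow growth and clear medium, and can trigger interferon signaling.

- Quarantine everything exposed today, and run mycoplasma PCR on medium left on cells for two to three days, including the newcomer's.
- Discard positive cultures and opened media, then disinfect the hood, incubator and water bath.
- Thaw stocks frozen before that flask arrived. Confirm they test negative and have baseline pSTAT1 and ISG15.
- Treat only irreplaceable lines, using Plasmocin at 25 µg/mL for two weeks, and retest after two weeks off it. Pen/strep won't work.

If PCR is negative, keep the quarantine and try a second method, such as MycoAlert. Tell downstairs, and plan to repeat experiments done since the flask came in.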